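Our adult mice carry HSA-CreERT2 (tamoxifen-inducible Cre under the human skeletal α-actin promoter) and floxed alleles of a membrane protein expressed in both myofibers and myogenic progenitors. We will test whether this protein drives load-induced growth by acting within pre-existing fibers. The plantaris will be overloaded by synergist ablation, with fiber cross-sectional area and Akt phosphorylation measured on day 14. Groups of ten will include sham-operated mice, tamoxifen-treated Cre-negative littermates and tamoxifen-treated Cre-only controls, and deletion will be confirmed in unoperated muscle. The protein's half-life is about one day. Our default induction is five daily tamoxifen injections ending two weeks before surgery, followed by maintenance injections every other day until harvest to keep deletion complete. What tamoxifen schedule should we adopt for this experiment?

Let's see what the maintenance doses would buy. Deletion is permanent, and two weeks is about fourteen protein half-lives, so recombined fibers should be depleted well before surgery. Tamoxifen and its active metabolites should have largely cleared by then too. The original myonuclei therefore gain little from more injections.

Overload brings in new nuclei, though. Satellite cells fuse with intact alleles and could restore some protein. If they supply roughly a fifth to a third of myonuclei by day 14, mostly in the second week, I'd expect partial, late restoration. That's a real argument for continuing.

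But where else would Cre be active? The skeletal actin promoter is off in quiescent satellite cells and switches on as their progeny differentiate. Synergist ablation produces many such cells, along with new and regenerating fibers, and dosing every other day would expose them throughout, though labs report mixed results on whether this deletes genes before fusion. Would their existing protein carry them through? With a one-day half-life, they lose up to three quarters within two days of deletion. Quick fusers might escape, but differentiation and myotube growth take days, so we can't count on that.

Then reduced growth could reflect impaired fusion or new fiber formation, and we'd wrongly credit it to the protein's action in pre-existing fibers. The Cre-negative and Cre-only controls wouldn't reveal this, since neither deletes the gene. Nor would unoperated muscle, where few progenitors are differentiating.

So stopping risks weakening a true effect, while continuing risks producing the expected effect through the wrong cells. Since your claim is about where the protein acts, the second is more damaging, and the first can be checked in tissue you'll already have.

I'd give the five daily injections, keep the two-week washout, and give no further tamoxifen to any group. At harvest, stain overloaded plantaris sections for the protein at the fiber membrane, because if it has substantially returned, normal growth wouldn't rule out a role within fibers.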